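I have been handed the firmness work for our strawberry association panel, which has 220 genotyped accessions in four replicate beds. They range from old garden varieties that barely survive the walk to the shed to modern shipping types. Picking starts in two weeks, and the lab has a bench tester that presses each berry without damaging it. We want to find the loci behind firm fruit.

Compression alone could miss those loci, possibly because it blends skin, flesh, size and turgor. Trained hands can capture much more genetic signal. I'll train assessors together to give separate nine-point scores for skin (thumb rub, very fragile to very strong) and flesh (gentle squeeze, very soft to very firm), after the tester has read each berry. The evidence is narrow, so I'll compare heritability and genomic prediction of held-out accessions here. Both scores stay primary unless the tester matches them on both counts. Merely correlating with them won't do.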